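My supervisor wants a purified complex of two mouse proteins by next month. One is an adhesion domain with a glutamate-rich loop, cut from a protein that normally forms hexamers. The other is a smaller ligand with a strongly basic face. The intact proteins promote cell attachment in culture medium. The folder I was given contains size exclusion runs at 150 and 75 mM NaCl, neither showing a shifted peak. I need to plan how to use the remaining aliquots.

A sizing column shows only complexes that survive dilution and separation, and salt makes charged contacts less likely to survive. Activity in medium is no guarantee, as the hexamer might supply avidity. Trying 50 mM could waste my aliquots when even 10 mM can break up such a pair.

So I will start at 5 mM NaCl in 20 mM HEPES, pH 7.2, with both proteins dialyzed and the column equilibrated in it. I will add a twofold molar excess of ligand, allow five minutes on ice, and stop if it precipitates.

Unbound ligand may never emerge, and I can live with that. A high-salt wash will retrieve it, followed by thorough re-equilibration. My evidence must be two bands eluting together, compared with separate runs of each protein.

These numbers are not well established across proteins, so I will also try 10, 20, 50 and 150 mM. To check for artifacts without resin, I will book native mass spectrometry in 5 mM ammonium acetate. Physiological relevance will need its own experiment.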